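It is easy to read a fast-moving DNA band as proof that a strand has cut itself. With salt present, however, intact guanine-rich strands can fold compactly and keep pace with the cut product. The band then suggests catalysis where there is none.

Reverse transcriptase products can deceive too. A band of the right length seems to show transfer to a new template, yet may include transfers to a second copy of the original. Both assays let a different event produce the expected signal.

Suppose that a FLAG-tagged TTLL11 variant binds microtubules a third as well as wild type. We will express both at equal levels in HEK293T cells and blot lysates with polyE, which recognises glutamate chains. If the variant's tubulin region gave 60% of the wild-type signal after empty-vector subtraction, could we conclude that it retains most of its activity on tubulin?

The inference rests on one stretch of gel, where all detectable occupants are added to the presumed product.

| Assay | Presumed product | Other occupant |
|---|---|---|
| Self-cleavage | Cut DNA | Folded, intact DNA |
| Template switching | Copy of new template | Extra copy of original |
| PolyE blot | Glutamylated tubulin | Unidentified substrate between α and β |

TTLL11 binding mutants keep modifying this middle substrate, and empty-vector subtraction can't remove a signal that the enzyme creates. If it contributed half the wild-type signal and stayed constant, a reading of 60% would mean only 20% activity on tubulin.

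The conclusion must therefore wait until the three bands are resolved. Use a tubulin-separating gel and identify α and β with their own antibodies, since counting downward from α can select the wrong band. Exclude the middle band, divide β polyE by total tubulin, and subtract the empty-vector value. Claim retained activity only if this β measurement stays high relative to wild type.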